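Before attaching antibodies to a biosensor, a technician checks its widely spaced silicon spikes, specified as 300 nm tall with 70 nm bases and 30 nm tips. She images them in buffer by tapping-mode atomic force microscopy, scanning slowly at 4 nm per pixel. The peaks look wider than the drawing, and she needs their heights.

An image records wherever the probe's feedback stops it. With vertical ion-current feedback, sharp, steep spikes can disappear because their walls barely obstruct the current.

This instrument senses force, however, so a spike stops the probe whichever part of the tip meets it. For surface s and tip profile t, the image is z(x) = max over a of [s(a) − t(a − x)]. Since t is zero at its apex and positive elsewhere, peaks widen but retain their height.

She should flatten the background, measure from floor to summit, and treat the widths as ordinarily tip-broadened.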